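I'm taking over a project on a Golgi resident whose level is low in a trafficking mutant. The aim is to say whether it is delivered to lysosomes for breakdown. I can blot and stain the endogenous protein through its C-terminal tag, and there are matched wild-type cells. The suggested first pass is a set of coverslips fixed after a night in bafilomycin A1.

Those coverslips will tell me where the protein sits in drugged cells, which may differ from where it normally ends up. Rescue can occur partly in the Golgi. I can't say how general that is, given just one protein in one line and no quantification. Shortening the treatment isn't a dependable fix, since an hour already shifts some TGN46 out of the Golgi in HeLa cells.

So I need two arms without bafilomycin, each in both genotypes.

The untreated arm is for fragments. I'll expose lysate blots long enough to see small mutant-enriched bands, presumably from digestion. Then I'll look for those and the intact protein in magnetically isolated lysosomes, allowing 24 hours for dextran-coated magnetite uptake and 24 for the chase.

The other arm gets E64d, leupeptin and pepstatin A for 24 hours before isolation and staining. Without it, I could mistake thorough digestion for no delivery. Staining needs Golgi and lysosomal markers and a target knockout for background.

Lysosomal staining with protease inhibitors will outweigh Golgi staining with bafilomycin. If no treatment stains lysosomes, I'll report delivery when either arm's mutant lysosomes contain extra protein or fragments, and an unresolved route otherwise.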